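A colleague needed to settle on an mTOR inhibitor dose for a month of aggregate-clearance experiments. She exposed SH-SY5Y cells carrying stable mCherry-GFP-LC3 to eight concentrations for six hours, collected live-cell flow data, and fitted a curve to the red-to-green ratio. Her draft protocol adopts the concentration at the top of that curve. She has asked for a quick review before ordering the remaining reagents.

The dose is not yet justified, because clearance requires degradation and this curve can penalise it. A concentration that sends reporter into acidic lysosomes without digesting it lowers green, preserves red and scores highly. One that completes digestion can lower both colours almost equally by six hours and look inactive.

She should repeat the series with identically dosed cells expressing mCherry-GFP lacking LC3. In each line, divide every channel's median by its same-plate vehicle value. Then divide the LC3 line's result by the control line's to obtain R, which corrects for fluorescence changes unrelated to LC3.

This gives two dose curves: autolysosome formation is 1 − R(GFP), and degradation is 1 − R(mCherry). She should choose a concentration at which both exceed vehicle variation over three or more independent runs, even if formation peaks elsewhere.

Experience with this reporter is mixed, so she needs to establish that red loss occurs in her cells. Bafilomycin A1 should largely block both losses, while brief proteasome inhibition should not. LC3 immunoblots with and without bafilomycin should then confirm her choice.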